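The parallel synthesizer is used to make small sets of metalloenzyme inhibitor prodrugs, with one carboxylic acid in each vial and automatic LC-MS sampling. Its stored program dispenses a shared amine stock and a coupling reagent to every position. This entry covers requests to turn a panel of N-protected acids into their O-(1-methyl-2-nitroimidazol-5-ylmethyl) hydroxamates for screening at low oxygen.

1. Set aside the stored coupling program. Its shared stock would be the nitroimidazolylmethyl hydroxylamine, whose instability would jeopardize every vial. A chilled rack cannot be assumed to preserve it.

2. Produce the plain hydroxamic acids first. Program one hour with carbonyldiimidazole (1.5 equivalents, dry THF) and 18 hours with hydroxylamine hydrochloride (2 equivalents), then isolate and dry each product.

3. Pilot the next step for every scaffold, because the expected 70–85% yield is supported only for a protected cinnamic substrate.

4. In vented vials under inert gas, hold each product with sodium hydride in dry DMF at −5 °C for 20 minutes. Dispense the chloromethyl nitroimidazole and mix for 18 hours at room temperature. Use 1.0–1.1 equivalents of each to limit dialkylation. Contain the strongly alkylating chloride, keep volumes small, and disable heating to guard against runaway.

5. Flag gains of 278 Da, which call for less reagent. The desired 139 Da gain also fits N-alkylation, so require carbon NMR and ferric chloride checks.

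6. After deprotection and purification, screen for parent inhibitor by HPLC, since contamination makes a prodrug look less selective.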